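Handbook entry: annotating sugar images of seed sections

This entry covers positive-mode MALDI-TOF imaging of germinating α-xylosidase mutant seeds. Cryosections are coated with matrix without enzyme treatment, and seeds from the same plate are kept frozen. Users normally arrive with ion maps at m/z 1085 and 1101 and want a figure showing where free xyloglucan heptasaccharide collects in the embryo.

1. Keep the maps separate. These seeds can contain substantial oxidized sugar, whose sodium adduct (1101.333) our imager cannot resolve from the unmodified potassium adduct (1101.312).

2. Extract the frozen seeds in 70% ethanol without glycanase, centrifuge, dry the supernatant and redissolve it in water. Process an unmodified standard alongside to expose handling artifacts.

3. Run LC with high-resolution negative-mode electrospray, searching for both 1061.341 and 1077.336. This is the essential step, since an oxygen's 15.995 Da shift persists in metal-free ions.

4. Fragment 1077. A product at 941 means the normal 120 Da cross-ring loss has become 136 Da, placing the oxygen on the reducing-end residue. Poor fragmentation leaves the assignment tentative.

5. Integrate the forms individually against a stable reference peak. They may ionize unequally, so molar comparisons require standards.

6. Image an adjacent section with excess sodium, which should suppress potassium adducts. Partial suppression still allows a mixture.

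7. Caption the 1101 map as oxidized sodium adduct, unmodified potassium adduct, or both, because a bulk extract cannot establish what each pixel contains.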